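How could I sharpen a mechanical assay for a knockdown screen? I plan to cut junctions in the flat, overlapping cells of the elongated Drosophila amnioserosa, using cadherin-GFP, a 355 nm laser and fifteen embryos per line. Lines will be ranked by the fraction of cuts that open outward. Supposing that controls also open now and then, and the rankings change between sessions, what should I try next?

Best answer: Your laser damages a volume, but you choose its position from a picture of one layer. Whenever a tool reaches further than the view that guides it, some trials can include a second, unseen target. Those trials get scored with the rest, and more replicates won't remove the bias.

Beneath your junctions are nuclei, which in this tissue often extend past their own cell's apical outline. Most cuts move inward, and the occasional outward ones correlate with nuclear hits, for reasons nobody has established. Your ranking could therefore reward lines in which nuclei happen to get struck, and send you after genes with no effect on tension.

Before enlarging the screen, add histone-RFP to controls and knockdowns. Take a stack from the junctions down through the nuclei just before each shot, and choose a site with no nucleus beneath it, allowing for the spread of damage seen in pilot cuts. Image the nuclei afterwards, and have someone score hits without knowing the direction of movement. Report those cuts separately, and rank the lines only on cuts that spared nuclei.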